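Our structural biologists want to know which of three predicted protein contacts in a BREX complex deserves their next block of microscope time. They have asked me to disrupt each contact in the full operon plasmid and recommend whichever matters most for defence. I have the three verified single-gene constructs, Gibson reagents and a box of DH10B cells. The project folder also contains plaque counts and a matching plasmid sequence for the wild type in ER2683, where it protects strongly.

A plaque count reports on the whole operon, so an accidental break in any required gene looks just like the loss of an essential contact. My recommendation is only useful if each plasmid differs from wild type solely where I intend.

That makes me put the DH10B back. It can yield BREX clones that are all inactivated somewhere, possibly because cells with a functioning system fare badly. An irrelevant contact could then win the microscope time. The mechanism is unproven and the evidence covers one operon, but I already know that ER2683 keeps ours working.

I will join each altered gene to two overlapping fragments covering the remaining plasmid and put the Gibson mixtures directly into ER2683. A wild-type rebuild will go alongside, since scattered damage there too would tell me to reconsider the host. Several clones of each will get end-to-end sequencing.

Only then will I rank the contacts, dividing the empty-vector titre by each mutant's titre across three biological replicates, with wild-type and gene-deletion strains as reference points.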